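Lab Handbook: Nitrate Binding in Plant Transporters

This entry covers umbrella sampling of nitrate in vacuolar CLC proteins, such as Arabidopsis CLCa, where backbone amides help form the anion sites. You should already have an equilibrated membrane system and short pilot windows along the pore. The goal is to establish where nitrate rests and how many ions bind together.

Make one nitrate map per rotamer of any slowly rotating site residue.

1. Plot pilot torsions, including those of outward-facing side chains, because they can steer the amides that bind nitrate. Do not assume the bacterial culprit, F357 in CLC-ec1, carries over.
2. Restrain each slow rotamer across a full window set, because sporadic flips can hide a bound state despite good overlap.
3. Analyze and report the sets separately, because they share no energy reference.
4. Calculate the torsional profile at each fixed nitrate occupancy, because loading can change which rotamer dominates.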